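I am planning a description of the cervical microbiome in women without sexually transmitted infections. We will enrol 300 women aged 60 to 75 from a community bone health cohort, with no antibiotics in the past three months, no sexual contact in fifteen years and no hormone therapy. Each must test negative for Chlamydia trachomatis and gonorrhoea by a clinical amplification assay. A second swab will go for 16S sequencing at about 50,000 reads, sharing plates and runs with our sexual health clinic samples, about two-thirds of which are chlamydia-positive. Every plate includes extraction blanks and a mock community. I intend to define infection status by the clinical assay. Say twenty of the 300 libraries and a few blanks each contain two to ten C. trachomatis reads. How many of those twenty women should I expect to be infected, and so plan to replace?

Two to ten reads out of 50,000 is at most 0.02% of a library, and your blanks would be showing the same amount without ever having touched a patient. There is a ready source, too. Chlamydia-positive clinic samples share the plates and runs, so a little DNA moving between wells, or a few reads assigned to the wrong index, would produce just this pattern. Only some blanks need be affected, because transfer at that level is patchy.

Could a real infection be hiding among the twenty? It would have to be present in a woman over sixty or thereabouts with no sexual contact for fifteen years, although untreated cervical infections mostly clear within a few years. Histories can be incomplete, so I would not rely on that alone. But the infection would also have to escape a targeted amplification assay that is generally much more sensitive than a 16S survey. Poor swabs and target variants occasionally cause misses, yet here you would need an uncommon miss on top of a very rare infection. Even allowing one infection per thousand women and a miss rate of one in ten, you would expect only 0.03 missed infections in the whole cohort.

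After menopause, and without hormone therapy, cervical swabs often carry less bacterial DNA, which makes stray molecules more visible. That gives you further reason to expect these traces in uninfected women. It also bears on how you interpret other very rare taxa, for which your blanks and mock communities are already in place.

Replacing the twenty would cost recruitment and sequencing, and their replacements would face the same contamination. It might also selectively remove women with sparse bacterial communities, distorting the very population you want to describe.

You should expect none of the twenty to be infected, and I am very confident of that. Keep the clinical assay as your definition, report the trace reads alongside those in the blanks, and plan no replacements on this account.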